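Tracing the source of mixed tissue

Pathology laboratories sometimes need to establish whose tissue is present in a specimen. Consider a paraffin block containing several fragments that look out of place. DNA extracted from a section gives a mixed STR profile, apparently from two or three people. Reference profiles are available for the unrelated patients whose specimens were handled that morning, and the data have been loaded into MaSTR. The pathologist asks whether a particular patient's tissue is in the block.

Such profiles arise when tissue carried over on instruments is extracted with the intended specimen. Shared alleles, stutter and dropout then obscure how many people are represented.

Report MaSTR's Overall LR, after confirming its definition in your version. For N unrelated unknown contributors, place the patient in one position, multiply the likelihood ratios across all loci, repeat for each position, and average the N products. Although labelled "sub-sub-source", this addresses whether the patient contributed at all.

The Simple LR, labelled "sub-source", multiplies locus results without holding position fixed and runs higher. If a two-person specimen is modelled as three, expect it to exceed 1 for uninvolved patients, whose Overall LRs generally remain below or near 1.

Run both counts and disclose any change in conclusion, since too low a count can exclude a real source. Repeat the runs and reamplify weak extracts. Evidence for the inflation is limited, so measure it in known mixtures of fixed tissue, comparing donors and non-donors at the correct count and one either side.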